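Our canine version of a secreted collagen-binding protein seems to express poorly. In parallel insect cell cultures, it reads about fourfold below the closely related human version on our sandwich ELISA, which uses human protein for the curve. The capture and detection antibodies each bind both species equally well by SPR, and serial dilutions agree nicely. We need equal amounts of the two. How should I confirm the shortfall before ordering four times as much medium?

Ordering now could mean compensating for protein that is already there. Your sandwich may undercount the canine version, perhaps because capture changes its detection site. Neither separate SPR measurements nor agreeing dilutions exclude that.

Purify a little of both proteins from your insect cultures and establish their concentrations by A280. Dilute them side by side in spent medium, then read canine samples on the canine curve and human samples on the human curve. If you cannot purify them, compare stained gel bands by densitometry. Increase culture volume only for whatever shortfall remains.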